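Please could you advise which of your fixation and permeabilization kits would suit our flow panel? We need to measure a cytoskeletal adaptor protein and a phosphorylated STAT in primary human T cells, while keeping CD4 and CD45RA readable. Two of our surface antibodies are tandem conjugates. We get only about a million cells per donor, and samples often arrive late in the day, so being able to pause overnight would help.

The best fit is a phospho-protein kit that uses formaldehyde fixation followed by cold methanol permeabilization. Phosphorylated STATs generally need methanol for good staining, and it gives you an overnight stopping point. Saponin-based cytokine kits usually give poor phospho-STAT signals.

Stain with a fixable viability dye, stimulate (typically 15 minutes at 37°C), and immediately fix in about 2% formaldehyde for 10 to 15 minutes. Wash, loosen the pellet and add ice-cold 90% methanol while mixing. Leave for 30 minutes on ice, or overnight at −20°C. Wash twice in buffer containing BSA, then stain for an hour at room temperature. Use the same schedule for every donor.

Add your two tandem conjugates after the methanol is washed out, because it damages PE, APC and their tandems. This requires clones that recognize their epitopes after treatment, and RPA-T4 for CD4 and HI100 for CD45RA are good starting points. If a marker is lost, stain it before fixation with a methanol-tolerant dye such as Alexa Fluor 488 or 647.

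The adaptor antibody is the main unknown, so first compare methanol with detergent permeabilization on spare healthy donor cells. If it works only with detergent, try another clone or split each sample after fixation, holding the detergent portion in buffer at 4°C overnight.

A million cells should cover unstimulated, stimulated and fluorescence-minus-one samples at about 250,000 each. Use beads for compensation, and spin fixed cells at about 800 g, as their pellets are easily lost.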